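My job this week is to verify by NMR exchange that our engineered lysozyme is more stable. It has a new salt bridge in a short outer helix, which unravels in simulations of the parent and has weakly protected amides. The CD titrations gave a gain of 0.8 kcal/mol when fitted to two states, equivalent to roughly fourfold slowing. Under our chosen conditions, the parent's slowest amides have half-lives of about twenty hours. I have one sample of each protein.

I should run both samples on the parent's timetable and expect a core rate ratio close to one. The salt bridge supports a helix that comes apart by itself. Because ellipticity registers that helix too, the fit may have passed off local strengthening as a global gain. Fourfold is probably the most I could see, and stretching the variant's schedule accordingly could leave its decay poorly sampled.

I'll concentrate the 2D spectra between five and sixty hours, with enough signal for 5% rate errors, and revisit at five and ten days. The first minutes go to 1D spectra, since amides around the salt bridge are my best chance of seeing a large effect. Beforehand, I need to match the CD conditions and check for self-association.

My analysis will use PF = k_intrinsic/k_observed and, if EX2 holds, ΔΔG = RT ln(PF_variant/PF_parent). Only the most protected core sites will enter the global figure.

I am leaning on scant evidence, so CD could still be vindicated. If the core barely responds, I'll test for local ordering through helical chemical shifts and resistance to proteolysis.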